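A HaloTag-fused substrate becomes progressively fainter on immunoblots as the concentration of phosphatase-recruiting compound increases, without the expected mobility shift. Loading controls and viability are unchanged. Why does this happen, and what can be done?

The likeliest explanation is compound-induced degradation. Chloroalkane recruiters can deplete some Halo fusions without dephosphorylating them. The mechanism is uncertain, but the covalently bound ligand may make HaloTag look misfolded to the cell's quality control machinery. Alternatively, dephosphorylation itself may destabilise the substrate, the antibody may bind the dephosphorylated or ligand-bound protein poorly, or the protein may be moving into the pellet discarded after lysis.

First, lyse treated cells directly in hot SDS buffer and probe with an antibody against a different epitope, running the original lysates alongside. If the new antibody restores the signal in both, switch antibodies. If only SDS lysis restores it, use whole-cell lysates from then on.

If the loss persists, repeat the dose series with active phosphatase, a catalytically dead version and its tag alone, at matched expression. Fading in all three means the compound itself drives depletion. For an untagged phosphatase, test a matched compound that cannot bind it, and cells expressing HaloTag alone. Loss requiring active phosphatase may be real biology, which a phosphosite mutant can test. Co-treat for four to six hours with 10 µM MG132 or 100 nM bafilomycin A1 to test for proteasomal or lysosomal degradation.

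To catch any dephosphorylation before the protein disappears, sample between 15 minutes and two hours. Use a Phos-tag gel or the ratio of phospho to total signal, because many proteins show no shift on ordinary gels and depletion alone lowers phospho-signal.

If there is only depletion, a more polar linker might help, but I'd change the tag pair before abandoning the phosphatase. Try dTAG and bromoTAG with the non-covalent bridge BDPIC, starting at 100 nM for two hours with the same controls.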